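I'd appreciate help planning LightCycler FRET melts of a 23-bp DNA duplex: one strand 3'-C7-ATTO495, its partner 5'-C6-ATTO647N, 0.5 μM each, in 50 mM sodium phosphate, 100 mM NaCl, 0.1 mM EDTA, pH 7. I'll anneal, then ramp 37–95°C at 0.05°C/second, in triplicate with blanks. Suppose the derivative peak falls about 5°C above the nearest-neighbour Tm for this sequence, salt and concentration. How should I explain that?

The most likely explanation is that the dyes stabilise the duplex. Report the value as the Tm of the doubly labelled construct, because the nearest-neighbour calculation describes unmodified DNA.

The strands are antiparallel, so a 3' label on one and a 5' label on its partner sit at the same end of the helix. Your linkers let the dyes stack on the terminal base pair or against each other, reducing fraying and adding favourable contacts that are lost on melting. Both dyes are also cationic, and ATTO647N is notably hydrophobic, which favours association with DNA. Such effects push Tm upwards and can amount to several degrees, enough to explain much or all of your gap.

Other contributions are probably smaller. Nearest-neighbour predictions are typically good to roughly 2°C, provided you counted the sodium from the phosphate, which brings the total to about 180 mM. A ramp of 3°C per minute should cause little lag for a short duplex in a small volume, and the derivative peak usually lies within about a degree of the true midpoint.

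To establish how much comes from the labels, run UV melts at 260 nm on labelled and unlabelled duplexes in the same buffer, at the same concentration and ramp. I would expect the labelled duplex to melt near your FRET value and the unlabelled one closer to the prediction.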